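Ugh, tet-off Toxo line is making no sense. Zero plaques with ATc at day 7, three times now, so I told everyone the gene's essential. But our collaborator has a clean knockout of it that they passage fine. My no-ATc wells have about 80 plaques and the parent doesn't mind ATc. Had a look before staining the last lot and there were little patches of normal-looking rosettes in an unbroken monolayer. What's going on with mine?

Most likely your knockdown is alive and growing too slowly to clear a plaque by day 7. Patches of healthy rosettes mean the parasites are replicating and probably spreading, while the fibroblasts fill in small gaps. That would fit a gene that matters for fitness but isn't essential.

These are the possibilities, likeliest first:

1. Growth is simply slow. Repeat with and without ATc, leave the plates undisturbed and stain at days 7, 10 and 14, using a lower inoculum for the late controls. Late plaques in roughly control numbers would settle it. Routine passage can hide a large defect, so ask whether your collaborator's knockout actually plaques by day 7.

2. Their knockout has adapted or has a more tolerant background. Months of selection allow compensation that an acute knockdown doesn't. Plaque both lines and their parents side by side, and passage yours in ATc at your usual dose for two or three weeks to see whether it picks up.

3. Egress or spread is impaired. Suspect this if you see oversized vacuoles or tight clusters despite normal parasite counts per vacuole at 24 to 36 hours. After 48 hours or more of total ATc treatment, compare invasion and test egress with 2 µM A23187 for five minutes.

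4. Your line has an extra defect, such as the promoter swap putting a neighbouring gene under ATc control. If their knockout plaques well and yours never does, test an independent clone and complement with a constitutive copy.

The quickest check is to stain a day 7 ATc well with anti-SAG1 or anti-GAP45 and count the patches. Around 80 means nearly every parasite founded a microplaque. Just a handful suggests escape from repression, so confirm that the protein or transcript is still off, and do the same for anything that grows out late.

For now, I'd tell people that knockdown causes a strong plaque defect and that you're testing whether the parasites can be maintained without the protein.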